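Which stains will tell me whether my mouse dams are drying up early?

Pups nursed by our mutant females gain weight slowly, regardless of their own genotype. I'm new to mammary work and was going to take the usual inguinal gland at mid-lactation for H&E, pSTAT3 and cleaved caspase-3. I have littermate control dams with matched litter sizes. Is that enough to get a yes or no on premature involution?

It could give you a yes, but it cannot give you a reliable no. Mouse glands can regress independently, and the thoracic #3 pair may be well into involution while those stains look normal in the same animal's inguinal #4. Adding #3 matters more than adding antibodies.

Look over and photograph all five pairs first. Weigh and process #3 and #4 separately from every female, including glands that seem empty, and take anything else abnormal with its control. Fix one side and freeze the other consistently.

Add pSTAT5 and β-casein to your panel, count alveoli and nuclei, and do all of it at both positions. Compare #3 with control #3 and #4 with control #4, using one value per dam. A positive call needs alveolar loss, elevated pSTAT3 and cell death, and lowered pSTAT5.

Also track teat use, because a gland that pups ignore will regress anyway. There is too little evidence to say how common a mismatch between positions is, but this design will let you check your line.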